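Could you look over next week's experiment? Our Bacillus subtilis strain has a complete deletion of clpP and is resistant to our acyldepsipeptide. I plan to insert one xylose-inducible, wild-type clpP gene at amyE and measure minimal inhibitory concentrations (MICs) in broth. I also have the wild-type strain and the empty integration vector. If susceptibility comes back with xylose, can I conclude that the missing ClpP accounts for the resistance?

Yes, provided the controls behave. This is ordinary complementation, and you can read it in the usual way.

Added clpP genes cause trouble when they sit alongside the native gene and are expected to conceal resistance mutations. In engineered B. subtilis with two extra copies, resistance still appears at roughly the single-copy frequency, with only one copy mutated per clone. The drug induces the native copy so strongly that it dominates production, and defective subunits probably trap normal ones. Your deletion is complete, so there is no native gene to induce and none to supply mutant subunits. The inserted gene is the only source of ClpP.

Here is the plan.

1. Integrate the construct, confirm its location by PCR and verify its sequence. Integrate the empty vector into the same deletion strain as a control.
2. Grow independent cultures of the wild type, the deletion strain, the empty-vector strain and the complemented strain.
3. Prepare two sets of each, one with xylose and one without. Keep xylose present in the induced set during both preculture and the assay.
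4. Inoculate equal cell densities into a twofold drug dilution series. Include drug-free wells for every strain and condition, because cells lacking clpP can grow poorly and you must distinguish that from inhibition.
5. Incubate the sets together and record the lowest concentration that prevents visible growth.
6. Compare the induced complemented strain with the induced empty-vector control, then with the wild type. Some susceptibility without xylose can come from promoter leakage, and the restored MIC need not match the wild type exactly, since the promoter is different.

If expressing clpP restores susceptibility while the empty-vector strain stays resistant, report that loss of ClpP accounts for the resistance. Go ahead with the single-copy construct.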